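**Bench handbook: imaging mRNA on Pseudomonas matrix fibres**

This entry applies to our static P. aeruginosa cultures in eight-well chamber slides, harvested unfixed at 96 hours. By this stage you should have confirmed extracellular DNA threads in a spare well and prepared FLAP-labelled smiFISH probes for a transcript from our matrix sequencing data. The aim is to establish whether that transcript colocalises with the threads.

Partly digest the threads before probing, because their DNA masks bound RNA.

1. Treat wells with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I (30 minutes, 37°C, Tris buffer with magnesium and calcium), since activity varies between lots.
2. Rinse, hybridise and stain with TOTO-1 to assess signal and structure together.
3. Pick the lowest dose that clearly labels continuous threads, normally 0.05–0.1 mg/mL, because excess destroys them.
4. Digest scrambled-probe and knockout controls identically, or they will be blank regardless. Few transcripts have been validated, so always include both.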